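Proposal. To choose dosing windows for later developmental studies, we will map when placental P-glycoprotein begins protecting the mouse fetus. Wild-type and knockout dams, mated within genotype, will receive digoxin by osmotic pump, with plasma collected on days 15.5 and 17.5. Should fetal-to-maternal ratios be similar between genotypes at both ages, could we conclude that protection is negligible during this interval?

Review. This lets one compound speak for every substrate. A compound with its own way around a barrier will make that barrier seem unimportant, however well it excludes others.

Digoxin is probably such a compound here. The pump lies between two syncytial layers, and narrow, poorly permeable molecules appear to pass it through the connecting gap junctions. You would dismiss a defence that lowers fetal paclitaxel roughly threefold at the earlier age and sevenfold at the later.

Please build the map with paclitaxel, which is bulky and lipophilic, infusing about 3 µg/h subcutaneously for 48 hours to a verified plateau. Fetal albumin triples between your sampling days, so changing binding could masquerade as changing transport. Determine maternal and fetal unbound fractions by equilibrium dialysis for every age and genotype, and compare unbound ratios.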